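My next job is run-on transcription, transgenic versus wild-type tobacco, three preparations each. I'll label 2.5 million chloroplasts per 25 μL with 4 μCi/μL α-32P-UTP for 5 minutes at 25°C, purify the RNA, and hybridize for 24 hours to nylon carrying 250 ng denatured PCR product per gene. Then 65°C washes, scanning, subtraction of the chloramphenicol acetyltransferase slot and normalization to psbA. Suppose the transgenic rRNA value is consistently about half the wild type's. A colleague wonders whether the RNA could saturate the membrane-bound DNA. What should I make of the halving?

A run-on extends transcripts already in progress, and each slot reports their abundance proportionally while its DNA is in excess. For a product of roughly 500 bp, 250 ng provides about 0.75 pmol of complementary strand. Could the labelled RNA fill that? Assuming 3,000 Ci/mmol, the reaction contains about 33 pmol of radioactive UTP. Only a fraction is incorporated, spread across many genes and many positions per transcript, so each slot faces roughly femtomoles to tens of femtomoles of labelled RNA.

Pre-existing, unlabelled rRNA is far more plentiful and could occupy some sites. However, similar amounts would compete similarly in both genotypes, and a smaller transgenic pool would tend to hide a decrease. To create the halving, the transgenic chloroplasts would need at least about twice as much rRNA, which nothing here suggests.

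I would therefore take the result at face value. Across three preparations, the transgenic chloroplasts transcribe rRNA at about half the wild-type rate relative to psbA. Because this measures five minutes of synthesis, it points to reduced transcription rather than faster turnover.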